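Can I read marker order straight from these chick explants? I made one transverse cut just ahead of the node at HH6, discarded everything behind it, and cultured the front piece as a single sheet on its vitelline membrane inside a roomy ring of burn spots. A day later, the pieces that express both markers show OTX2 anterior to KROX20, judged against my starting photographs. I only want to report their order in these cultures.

Stains like these arise as cells acquire regional identities and the folding tissue carries them into position. That movement can mislead when a lengthwise slot splits the neural plate: under loose confinement, the halves collide and protrude backwards into the opening, often putting OTX2 behind KROX20. Your single transverse cut left the two sides joined, with no slot between them. You therefore have no midline to close and no reason to repeat the cultures with a tighter ring. Score against your photographs as usual and report OTX2 anterior to KROX20.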